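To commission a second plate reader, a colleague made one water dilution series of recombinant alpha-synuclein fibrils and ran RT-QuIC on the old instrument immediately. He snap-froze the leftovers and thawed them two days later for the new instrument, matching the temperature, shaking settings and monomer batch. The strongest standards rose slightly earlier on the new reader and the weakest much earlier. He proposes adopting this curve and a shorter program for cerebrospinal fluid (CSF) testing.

Repeat the comparison by splitting one freshly diluted series between both readers on the same day. At present, the instrument and the freezing history changed together. A single freeze-thaw cycle in water can bring lags forward, especially for sparse seeds, and further cycles can advance them more. His result could therefore appear on two identical machines.

Start from a single-use aliquot of concentrate, and include replicates and unseeded wells. Because the effect is not established for every preparation, add portions of that series cycled once and five times to each plate, and perform three independent runs. Fit lag = a − b × log10(concentration) to each linear range, comparing slopes as well as intercepts. Differences between the fresh curves reflect the readers, while differences within a plate reflect handling.

Keep the longer program meanwhile. CSF testing needs standards in seed-negative CSF, which appear stable over a few thaws but may run faster or slower than water standards. Add an equal dose to several donors' negative CSF to gauge this, and present quantities across donors as estimates.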